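A treatment meant to release or open one component often carries off another, and the most weakly held goes first.

Proteins made in cell extract are often precipitated and dissolved in urea to help them enter isolated mitochondria. For those with strong targeting sequences, import can fall instead, probably because the treatment removes helper proteins picked up from the extract.

Cells growing out of heart tissue are harvested with protease. In serum-free medium, later harvests can collapse, probably because the enzyme also digests the adhesive coating on the dish. In each example, a handling loss passes for a property of the specimen.

Exercise

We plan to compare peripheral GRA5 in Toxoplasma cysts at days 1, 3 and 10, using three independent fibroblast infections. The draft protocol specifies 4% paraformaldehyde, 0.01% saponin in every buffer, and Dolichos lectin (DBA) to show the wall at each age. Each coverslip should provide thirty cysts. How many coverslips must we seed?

Solution

Nine would suffice only if one preparation opened every sample without removing anything of interest. Saponin is the counterpart of the urea or protease, and GRA5 of the helpers or coating. If it is extracted, every replicate will repeat the same underestimate, and their agreement will lend weight to a false story of relocation.

It must be learned, since the parallels cannot predict it, that these cysts become more detergent-sensitive as they mature. Continuous 0.01% saponin strips GRA5 from many by day 10. Localize it after one 10-minute pulse of 0.01% saponin, with all later buffers free of detergent.

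The pulse, however, leaves walls unstained by DBA at days 1 to 3. Add a continuous-saponin coverslip, which shows the day-3 wall, and one in 0.2% Triton X-100, which shows the day-1 wall. With three treatments at each of three ages in three infections, seed 27 coverslips.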